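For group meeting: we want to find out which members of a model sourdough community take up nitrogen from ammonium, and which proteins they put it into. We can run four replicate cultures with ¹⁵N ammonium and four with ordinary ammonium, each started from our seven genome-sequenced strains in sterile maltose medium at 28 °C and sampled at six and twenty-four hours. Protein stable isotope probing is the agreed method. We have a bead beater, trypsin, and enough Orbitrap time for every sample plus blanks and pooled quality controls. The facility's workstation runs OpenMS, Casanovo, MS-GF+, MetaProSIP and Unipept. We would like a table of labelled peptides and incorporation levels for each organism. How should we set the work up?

We have genomes for all seven strains, so a database search with MS-GF+ is the natural route. Casanovo would add little, and Unipept's broad taxonomy is less useful than matching peptides directly to our own strains. Close relatives will share peptides, but that costs coverage without misleading us if we assign organisms only from unique sequences.

The harder question is how a labelled peptide gets identified at all. MetaProSIP normally starts from an identified light peptide and looks for heavier isotope patterns beside it. That works when plenty of unlabelled biomass remains. Our cultures grow from an inoculum with the label present, so by twenty-four hours a strong ammonium user may have almost no light protein left. An ordinary search would miss its shifted peptides, and the best assimilators could look absent while organisms living on amino acids look well covered. How far this goes depends on growth and the medium's other nitrogen, but it seems a substantial risk. Casanovo would not rescue us, since it also expects ordinary residue masses.

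Our ordinary-ammonium cultures can supply the missing identities, because ¹⁵N barely shifts retention time. They also give us the natural isotope baseline, while the blanks cover carryover. Cross-feeding remains possible, so late labelling shows that nitrogen came from ammonium without proving direct uptake, and the six-hour samples only partly separate the two.

We will run all sixteen samples with identical bead beating, digestion and chromatography, and search against the seven proteomes plus contaminants and decoys at 1% FDR. In OpenMS, we will align each labelled run to its time-matched unlabelled runs and transfer their identifications, setting MetaProSIP to extract at those positions even where no light feature is detected. The table will list strain-unique peptides, their proteins, ¹⁵N atom percent and labelled fraction by replicate and time, with undetected peptides entered as missing rather than unlabelled.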